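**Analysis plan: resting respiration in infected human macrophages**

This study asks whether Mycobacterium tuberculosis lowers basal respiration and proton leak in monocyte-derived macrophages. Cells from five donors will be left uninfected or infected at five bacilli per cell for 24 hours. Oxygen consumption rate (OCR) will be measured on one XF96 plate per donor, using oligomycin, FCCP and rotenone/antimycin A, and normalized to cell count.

Each condition will have six standard wells and six in which vehicle replaces FCCP. Non-mitochondrial consumption (NM) will be the mean minimum OCR after rotenone/antimycin A in that condition's vehicle wells.

- Basal respiration will equal last baseline OCR minus NM.
- Proton leak will equal minimum oligomycin OCR minus NM.

Standard wells will not supply NM because, after FCCP, infected cells can finish above their starting OCR, which would make both parameters negative. As this behavior is not widely documented, we will report final rates from both groups.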